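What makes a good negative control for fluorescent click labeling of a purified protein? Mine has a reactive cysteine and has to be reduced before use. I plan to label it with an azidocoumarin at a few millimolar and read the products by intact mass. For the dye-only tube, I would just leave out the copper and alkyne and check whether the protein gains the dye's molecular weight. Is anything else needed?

Use an azide-free analogue in that tube, such as the corresponding aminocoumarin. Leaving out copper and alkyne does not guarantee an unreactive azide. In the known case, a reduced bacterial peroxiredoxin, millimolar azidocoumarin modifies the protein within an hour, whereas azide-free rhodamine B gives no adduct. Thiol attack on the azide is the likely cause, though light activation could produce the same mass.

Your proposed search would miss this, since no adduct keeping the whole azide appears. Look for a gain of the reagent's mass minus 28.01 Da, assigned as addition with N₂ loss, and for a drop of 32.06 Da, assigned as sulfur loss. Your deconvolution range must extend below the parent.

Because you need the azide for labeling, find out whether your own protein is susceptible. Incubate it with azide or vehicle, without copper or alkyne, at your real concentration, buffer, lighting and total exposure time. Desalt and compare spectra. If extra peaks show up, try blocking thiols and excluding light, then repeat. When there are none, go ahead and label.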